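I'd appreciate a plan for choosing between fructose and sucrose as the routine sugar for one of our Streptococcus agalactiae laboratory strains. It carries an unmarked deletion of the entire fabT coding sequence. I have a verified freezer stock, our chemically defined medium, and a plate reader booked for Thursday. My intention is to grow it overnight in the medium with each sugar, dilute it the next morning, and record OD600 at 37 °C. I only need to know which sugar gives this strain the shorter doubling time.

Your overnight step is reasonable. I would advise against it for wild-type S. agalactiae, because one to three overnights in defined medium can enrich cells with mutations in the fatty acid synthesis repressor FabT. Such strains should be precultured in Todd Hewitt, washed, moved to defined medium at the last moment, and checked for fabT changes in the measured cultures. Your strain has no fabT left to mutate, and you are making no comparison with a wild type. You can adapt it in the usual way.

1. Streak the stock on Todd Hewitt agar on Tuesday. On Wednesday, pick at least three colonies to serve as biological replicates.
2. Suspend each colony and split it between defined medium with fructose and defined medium with sucrose. Use equal masses of the sugars, which supplies nearly equal carbon, and grow overnight at 37 °C.
3. On Thursday, dilute each culture into fresh medium with the same sugar and grow to an OD600 of about 0.4, so that the cells enter the plate already dividing.
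4. Wash twice in sugar-free medium and inoculate the matching prewarmed medium at about 0.05. Include sterile blanks and inoculated wells without sugar, and intersperse the two sugars across the plate.
5. Read every ten minutes until growth levels off, keeping the plate covered to limit evaporation.
6. Subtract the blanks and confirm that the no-sugar wells grew little. Fit the straight portion of ln OD against time, and calculate doubling time as ln 2 divided by the slope.
7. Average any technical replicates, then take the fructose minus sucrose difference for each colony. Report the mean difference with a paired confidence interval.

Choose the sugar with the shorter doubling time. If the interval includes only differences too small to affect your routine work, use whichever is more convenient.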